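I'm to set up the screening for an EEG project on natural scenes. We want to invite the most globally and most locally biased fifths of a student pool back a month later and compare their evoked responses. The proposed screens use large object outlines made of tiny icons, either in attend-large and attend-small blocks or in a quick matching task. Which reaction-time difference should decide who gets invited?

What I really need is for the extreme students to remain unusual when they return. With a between-session correlation of 0.4, I'd expect the groups to keep only about two fifths of their separation. At 0.7 they'd keep most of it.

Splitting one session in half won't tell me which I have. With letters, young adults' blocked Navon reaction-time bias splits fairly well but has a one-week retest of about 0.4. Single-match Kimchi-Palmer bias splits less well and still manages about 0.7. I can't assume those values for icons or for a month's delay, but they give me reason to measure it.

I'll run 60-75 students on both screens twice, a month apart. For each exact score I'll compute retest and odd-even correlations, bootstrapping students 1,000 times. If the quick task is poor on both, I'll lengthen it and repeat the check, since more trials are only a plausible fix.

Invitations will wait until a score retests near 0.7, and I'll define the groups by that score alone.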